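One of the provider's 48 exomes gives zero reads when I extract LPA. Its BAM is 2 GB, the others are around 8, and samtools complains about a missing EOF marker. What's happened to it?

The BAM is almost certainly truncated, most likely by an interrupted transfer or a full disk. Sorted BAMs run in chromosome order, and the first quarter of an exome usually ends before LPA, which is near the far end of chromosome 6. The zero therefore tells you nothing about this person's LPA.

Compare its size in bytes and its md5sum with the provider's. If theirs is bigger, check your free space and download it again with its index. If they match, the file was already broken at their end, so ask them to regenerate it or send the FASTQs for you to align. To see where yours stops, run `samtools view sample.bam | cut -f3,4 | tail -1`, which should give a read error and a position before LPA. Don't rely on idxstats, because it reads the index, which may describe the complete file.

Reindexing or appending an EOF marker won't recover the missing reads, so leave the sample out until it's replaced. Meanwhile, run `samtools quickcheck -v *.bam` on all 48 and verify their checksums, since a file cut off later could pass your LPA extraction unnoticed.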